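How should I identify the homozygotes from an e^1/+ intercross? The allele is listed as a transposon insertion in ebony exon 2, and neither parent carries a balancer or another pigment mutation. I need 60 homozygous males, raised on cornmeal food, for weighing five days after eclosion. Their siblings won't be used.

Newly emerged flies are misleadingly pale, but yours will have had five days to darken. A listed lesion does invite a PCR design, which can miscall mutants whenever a stock differs from its listing. Some e^1 stocks give normal-sized products across that insertion site, for unknown reasons. Labs' results are mixed, so PCR users should check dark adults first, or take e^11 with its roughly 500 bp deletion.

That trap requires you to depend on the lesion's position. You don't, because mature homozygotes are recognisable whatever the underlying DNA change, and nothing else in your cross mimics them.

Sort by body colour as usual. Collect about 300 males, age them five days, and pick out the fully dark ones under brief anaesthesia. Expect about a quarter, which comfortably supplies your 60.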